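A phosphate-sensitive gel is meant to show how much work a kinase has done, by slowing the molecules it modifies. But substrate made in bacteria can be partly modified already, probably by the host, and the kinase collects the credit. Any assay can mislead like this if its starting material supplies the activity being sought.

Now let's turn to yeast.

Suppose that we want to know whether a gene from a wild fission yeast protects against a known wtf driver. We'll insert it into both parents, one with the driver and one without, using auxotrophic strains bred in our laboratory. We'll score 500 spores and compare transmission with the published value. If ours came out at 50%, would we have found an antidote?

Notice that we've borrowed our baseline from somebody else's strains. Anything that ours do unaided will be counted as the effect of our addition. The parents are our substrate, the inserted gene is our kinase, and existing protection is the phosphate that came along. We might announce an antidote that does nothing.

And existing protection is possible. During everyday crosses, gene conversion can copy driver sequence into a paralog and make it a suppressor, even within one laboratory lineage. So first sequence the closest paralogs, particularly the antidote-only ones, from both actual parents. Change stocks if you find a copied tract. Then cross those same parents with empty vector, and credit the new gene only if drive is present there and falls when the gene is added.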